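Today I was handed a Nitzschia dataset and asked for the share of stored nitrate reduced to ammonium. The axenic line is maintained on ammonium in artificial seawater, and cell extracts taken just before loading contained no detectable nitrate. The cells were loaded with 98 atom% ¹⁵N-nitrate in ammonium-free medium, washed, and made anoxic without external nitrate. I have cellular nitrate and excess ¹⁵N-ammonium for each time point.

My two columns come from different assays, one counting all nitrate and the other only labeled product. They would be mismatched if old nitrate had survived into loading, and I would then need the store's measured ¹⁵N fraction. But these cells had no detectable nitrate beforehand, so whatever they stored has the tracer's enrichment.

I will do the ordinary calculation, dividing excess ¹⁵N-ammonium formed by 0.98 times the cellular nitrate used. No further assay is needed, and any sizable shortfall will deserve investigation as another fate of the nitrate.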